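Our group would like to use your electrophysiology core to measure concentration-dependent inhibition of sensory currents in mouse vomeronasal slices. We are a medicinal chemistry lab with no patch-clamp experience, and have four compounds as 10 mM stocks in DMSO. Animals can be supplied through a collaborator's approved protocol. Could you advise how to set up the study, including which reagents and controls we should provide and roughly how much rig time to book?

I'd start with a pilot run by a core electrophysiologist, budgeting five to eight rig days to establish a large, repeatable response.

Please supply 17β-estradiol 3,17-disulfate (E1050) as the stimulus, for use at 10 nM, and a sulfated steroid mix as backup. E1050 can evoke around 500 pA, though the pilot must confirm this in your animals. Diluted urine activates more cells but may give only a few pA, so partial inhibition disappears into noise. E1050 responders are a small minority of apical neurons, so expect perhaps one usable recording a day, even with calcium imaging to locate them.

We would also need about 100 µL of each stock, your DMSO, and any solubility and potency data. For a reference inhibitor, 2-APB at 50 to 100 µM is usual, though nonselective. Controls should include time-matched vehicle and compound alone.

We would record whole-cell at about -70 mV, taking three baseline responses before compound and washout, and normalizing each cell to its own baseline. Screen all four at 10 µM, which gives 0.1% DMSO, then test active ones at five half-log concentrations with constant DMSO. Aim for six to eight cells per concentration from at least three mice, with two or three concentrations per cell.

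Provisionally allow 30 to 40 days for the screen and 15 to 20 per curve, with one mouse daily, revising after the pilot. Confirm that your collaborator's protocol covers this work and location.

If you mainly need a ranking, calcium imaging is much faster. If the target is known and expresses well, a cell line gives cleaner IC50 values.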